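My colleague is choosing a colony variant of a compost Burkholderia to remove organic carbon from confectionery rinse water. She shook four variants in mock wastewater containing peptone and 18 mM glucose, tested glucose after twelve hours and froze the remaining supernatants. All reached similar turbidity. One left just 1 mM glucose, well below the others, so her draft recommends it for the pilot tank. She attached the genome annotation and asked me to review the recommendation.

Picking the lowest residual glucose is the standard screen, but it may reward conversion to gluconate, which removes no carbon from the water. Similar turbidity despite unequal glucose loss makes that worth checking. Whether her annotation lists a glucose dehydrogenase does not decide it, because Burkholderia with none assigned can still accumulate anywhere from about a third to nearly all of the supplied glucose as gluconate. The evidence for that range is limited, and even isogenic variants differ, so each needs measuring.

I would ask her to quantify glucose, gluconate and any 2-ketogluconate in the saved supernatants and fresh medium, using proton NMR with an internal standard. Six times the fall in their summed mM concentrations gives sugar carbon removed in mmol/L. If her favourite left 14 mM gluconate, its apparent 94% removal would really be 17%.

She should then follow replicate cultures through stationary phase, sampling closely near glucose depletion, because gluconate may be consumed later. The ranking should use the sum at the intended treatment time, with peptone removal also counted. For now, her data establish only glucose disappearance.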